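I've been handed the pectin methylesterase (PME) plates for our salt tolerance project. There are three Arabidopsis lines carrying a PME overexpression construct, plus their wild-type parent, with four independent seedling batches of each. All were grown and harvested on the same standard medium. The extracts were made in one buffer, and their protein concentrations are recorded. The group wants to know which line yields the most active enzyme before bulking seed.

A rushed ranking could mistake a more concentrated extract for a better line, so I need to match the loading before trusting any halo.

Does the project's interest in salt change the assay? It would if I were comparing salt-treated seedlings with untreated ones. Salt appears to stimulate PME that is already there, and that difference is lost when extracts enter the same gel. But these seedlings all came off one standard medium, so there is no salt treatment for extraction to undo. The construct is meant to change how much enzyme is made, and extractable activity is exactly what the group needs.

I'll run the ordinary comparison on unsupplemented pectin plates. Each well gets 5 µg protein in the same buffer volume, and each plate gets all four genotypes and a boiled control. After a night at 37°C, I'll stain with ruthenium red and measure halo areas. I'll treat batches as the replicates and recommend the line that most consistently exceeds wild type by the widest margin.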